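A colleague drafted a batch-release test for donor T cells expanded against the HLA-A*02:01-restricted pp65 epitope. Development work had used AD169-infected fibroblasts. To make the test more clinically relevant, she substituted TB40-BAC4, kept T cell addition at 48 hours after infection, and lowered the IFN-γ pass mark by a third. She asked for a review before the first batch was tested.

This test could reject good batches. On that schedule, TB40-BAC4 targets can leave pp65-specific cells at background, even after IFN-γ pretreatment. The strain lacks US2, US3 and US6, but its US11 appears to be enough. AD169 probably stays visible because it carries unusually plentiful pp65, so no fixed discount converts its pass mark.

Before setting a threshold, she should test a known active batch against uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected cells of one line, reading the last undiluted. Each score is (infected − uninfected) / (peptide-loaded − uninfected). If the line also carries HLA-C*07:02, an IE-1 clone restricted by that allotype can show that the infected cells are recognizable. When that clone and the peptide control work, a score near zero points to poor pp65 presentation by the targets.

The evidence is narrow and varies between laboratories. Clinical-like strains can stimulate pp65 responses in other formats, including continuous co-culture with engineered T cells. She should pilot addition time, virus dose and effectors individually, then qualify a format that detects her reference batch.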